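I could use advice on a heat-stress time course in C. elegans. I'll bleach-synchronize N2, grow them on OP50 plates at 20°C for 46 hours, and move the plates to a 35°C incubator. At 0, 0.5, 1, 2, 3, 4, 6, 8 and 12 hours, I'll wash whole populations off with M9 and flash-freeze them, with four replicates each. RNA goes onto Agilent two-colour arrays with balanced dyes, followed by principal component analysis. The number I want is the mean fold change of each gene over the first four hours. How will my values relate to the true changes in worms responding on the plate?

My first thought is whether washing off whole populations mixes dead worms with responding ones. A substantial dead fraction would be needed to shift the averages much. That could matter at 8 and 12 hours, but most N2 larvae should survive the first four hours at 35°C in an air incubator, so I expect little effect in the chosen window.

Next I consider warming. Agar takes roughly tens of minutes to approach incubator temperature, which delays the response. However, the worms really experience that delay, so the samples still represent what is happening on the plate. A cool wash lasting a few minutes should likewise change little against hours of transcript accumulation.

Finally, arrays can compress very large ratios. That matters for genes such as hsp-16 and hsp-70, which rise from near background, but much less for moderately changing genes within the array's range.

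I therefore expect your values to track the true population-average changes from time zero reasonably well, with the most extreme inductions understated. I would keep plates unstacked, harvest quickly and weight the mean by time, since the early samples are more closely spaced.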